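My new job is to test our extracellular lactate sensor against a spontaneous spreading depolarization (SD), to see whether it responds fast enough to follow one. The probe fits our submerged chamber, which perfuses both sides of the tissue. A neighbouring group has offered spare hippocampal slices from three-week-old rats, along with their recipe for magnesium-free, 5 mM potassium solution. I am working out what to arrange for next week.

Ordinarily I would take any young tissue and trust the recipe, but submerged rat slices would probably leave me with no SD to measure. About three quarters would have seizure-like events, and I might blame a small signal on the sensor.

I will ask for mouse slices instead and keep both streams running. That should give SD roughly four times in five, whereas upper flow alone gives about one in five. As those odds are only a guide, I will first confirm SD with a DC electrode in CA3 over a full hour.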